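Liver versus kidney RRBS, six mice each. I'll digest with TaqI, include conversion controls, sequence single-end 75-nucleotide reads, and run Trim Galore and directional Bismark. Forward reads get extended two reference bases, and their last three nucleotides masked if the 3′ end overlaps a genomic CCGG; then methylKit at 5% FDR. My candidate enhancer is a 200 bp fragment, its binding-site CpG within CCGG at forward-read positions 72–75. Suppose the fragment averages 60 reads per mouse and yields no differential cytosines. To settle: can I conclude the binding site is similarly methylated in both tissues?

Let's draw the fragment and ask which reads actually measure our CpG. TaqI cuts at TCGA, so every forward read starts at the same place. Our CCGG occupies positions 72–75, putting the informative cytosine at 73. Reads from the other end cover roughly 126–200 and never reach it.

Now we apply the mask. Each full-length forward read ends on a genomic CCGG, so we lose positions 73–75, taking the two-base extension as just a way to check the reference. That rule makes sense for MspI libraries, where end repair puts an artificial cytosine at the cut CCGG. With TaqI, this CCGG is internal and uncut, and its methylation is real. Because the reads share their endpoints, we discard essentially every measurement of it.

Could the loss cancel because we treat liver and kidney alike? An equal bias might, but here we have removed the observation from both. The 60 reads describe the fragment, and the conversion controls only check the chemistry. We could have 90% methylation in liver and 10% in kidney and still get no call.

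So no, we cannot conclude that the site is similarly methylated, because it will have dropped out before testing. We should remove the CCGG mask, handle fill-in at actual TaqI ends, and reprocess the same reads. Then we check coverage and base quality at position 73 in each mouse, and claim similarity only if the confidence interval for the tissue difference is narrow enough, say within ten percentage points.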